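An error bar covers only what was allowed to vary. In functional MRI, a denoiser that starts randomly removes different components on each run, sometimes reversing which cleaning pipeline looks best. Resampling the participants from one run gives no hint of this.

In antibody modelling, a binding score can look poor on one program's structures and good on another's. Averaging many structures does not close the gap, possibly because those from one program share their errors.

**Worked case**

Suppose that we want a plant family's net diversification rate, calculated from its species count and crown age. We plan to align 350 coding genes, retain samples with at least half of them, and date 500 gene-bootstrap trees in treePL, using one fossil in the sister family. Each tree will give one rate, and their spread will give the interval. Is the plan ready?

All 500 estimates come from one preparation of the data, so its influence is invisible in their scatter. The alignment and filter stand where the single denoising run and the model builder stood. Because rate is inversely proportional to age, a falsely precise age gives a falsely precise rate.

The plan needs widening. Sequence processing alone can move a treePL age by tens of percent without disturbing the backbone, although the evidence is from one family. Prepare two alignments, including a codon-aware one, and apply completeness thresholds of 15%, 50% and 80% to each. Holding the fossil constant, redo branch lengths, smoothing and bootstrap dating. Calculate the rate from all six versions, and report their span as a sensitivity range.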